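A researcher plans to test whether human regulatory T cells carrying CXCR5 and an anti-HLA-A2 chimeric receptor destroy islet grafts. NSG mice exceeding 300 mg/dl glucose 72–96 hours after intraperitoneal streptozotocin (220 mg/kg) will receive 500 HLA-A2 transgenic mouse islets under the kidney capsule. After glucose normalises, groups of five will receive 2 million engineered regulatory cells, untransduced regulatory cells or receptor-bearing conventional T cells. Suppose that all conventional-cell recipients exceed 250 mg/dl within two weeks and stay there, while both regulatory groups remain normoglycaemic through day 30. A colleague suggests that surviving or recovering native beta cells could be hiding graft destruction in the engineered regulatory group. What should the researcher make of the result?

Blood glucose tells me whether a mouse has enough insulin, whatever its source, so the colleague's mechanism is possible in principle. What would I see if the engineered cells had destroyed the grafts? The mice would be left with their streptozotocin-treated pancreases, and the conventional-cell group shows what those can do: every animal becomes hyperglycaemic and stays so. Those T cells are directed at HLA-A2, which native islets lack, and xenogeneic attack is unlikely to eliminate a useful pancreatic reserve in all five mice so quickly.

Could timing rescue the objection? If regulatory cells killed slowly, the pancreas would have a few more weeks of normal glucose in which to recover. However, 220 mg/kg is a heavily ablative dose, and diabetes was confirmed before grafting. Recovery would have to be substantial in all five engineered-cell recipients, and early enough to replace the graft without a detectable rise in glucose. I could imagine that in an occasional mouse, but hardly in a whole group by day 30.

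I also wonder whether the graft's own reserve could hide injury. Five hundred islets is a generous transplant, so some could be lost without glucose moving. That limits any claim of zero damage, but it could not conceal the wholesale destruction that the conventional cells produce.

I would therefore read the result as good evidence that the engineered regulatory cells did not destroy the grafts at this dose over 30 days, in a model demonstrably able to reveal rejection. Native beta cells are an unlikely explanation. Removing the graft-bearing kidney at the end and seeing hyperglycaemia return within a few days would confirm graft dependence and supply tissue for assessing minor injury, but the main conclusion is already reasonable without it.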